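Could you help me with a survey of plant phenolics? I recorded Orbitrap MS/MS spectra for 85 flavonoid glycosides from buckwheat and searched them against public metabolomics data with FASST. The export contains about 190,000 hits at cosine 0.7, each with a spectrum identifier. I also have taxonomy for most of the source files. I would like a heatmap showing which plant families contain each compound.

A heatmap drawn from that export could place compounds in families that lack them. FASST compares simplified spectra, so a shared aglycone fragment may score well while conflicting peaks go unseen. Where a few common fragments dominate, most hits can fail against the originals.

Fetch the raw spectrum for every identifier, setting aside any you cannot obtain. Pair query and hit peaks one-to-one within 0.02 Da, scale both spectra alike, and compute cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²). Only paired intensities enter the numerator, but all peaks enter the denominator. Keep scores above 0.7 with at least three matched ions, then review borderline and two-ion cases by eye.

Record survival for each glycoside, since one correction factor will not fit them all. Also search your spectra against established libraries to flag those matching isomers or unrelated structures.

Now add taxonomy, count distinct samples, and check whether family differences follow instrument type. Empty cells do not prove absence, and important occurrences need confirmation against standards run under identical conditions.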